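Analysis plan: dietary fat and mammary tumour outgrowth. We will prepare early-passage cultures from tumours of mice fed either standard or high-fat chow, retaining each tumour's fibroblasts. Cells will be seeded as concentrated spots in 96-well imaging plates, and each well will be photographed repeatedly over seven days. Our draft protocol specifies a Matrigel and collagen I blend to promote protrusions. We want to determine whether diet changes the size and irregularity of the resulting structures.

Before collecting any images, we will replace the blend with 4 mg/mL Matrigel containing no added collagen. Fibroblasts in dense spots can contract collagen gels to destruction in roughly five days, so a dietary difference in pulling could masquerade as a difference in growth.

Because Matrigel with ordinary serum medium yields little invasion, the stimulus will come from the medium. We will grow cancer-associated fibroblasts to 80–90% confluence in DMEM/F12 with 10% fetal bovine serum, then centrifuge and filter their supernatant. One pooled batch, mixed 1:1 with complete Endothelial Cell Growth Medium 2, will feed both diet groups.

The outcomes will be area and complexity, defined as perimeter²/(4π × area), with the mouse as the unit of analysis. E-cadherin and vimentin staining will show whether both populations survive. Double-positive cells will not be scored as fibroblasts.

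These conditions are borrowed from limited human head and neck work. We will therefore first follow untreated wells from every isolate for seven days, and proceed only if they invade without the gel retracting.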